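Around 1 mM, streptozotocin picks off the insulin-producing cells in cultured mouse islets, while half as much again kills nearly everything. Nobody knows whether the bystanders are poisoned or go down with the collapsing islet. I am struck by how little room there is.

I have also been reading about stripping heme from yeast with pyridine. The customary 40% exaggerates the reduced-heme signal, probably by making cells leak, while a brief wash in 10% does the job. In both cases, a reagent works well until there is enough to harm cells that must stay intact.

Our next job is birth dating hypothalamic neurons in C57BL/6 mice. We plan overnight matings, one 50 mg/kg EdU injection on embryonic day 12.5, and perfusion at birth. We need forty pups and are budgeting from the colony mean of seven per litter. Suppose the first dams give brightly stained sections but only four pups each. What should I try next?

Here too, a customary amount is being applied to living material whose tolerance I haven't established. If it exceeds that tolerance, scaling up just repeats the injury. The embryos are my equivalent of the bystander cells and the yeast, and I could be blaming poor mothers for losses caused by my label.

In rats, one EdU dose over about 25 mg/kg can reduce litters, probably through cell damage, making colony averages optimistic. At 10 to 25 mg/kg, litters are largely spared and neurons still stain clearly. For mice this is only a suspicion, and those doses aren't established as safe.

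Before expanding the order, I would pilot 10 and 25 mg/kg alongside vehicle, count live births with lost litters entered as zero, and inspect the labelling. If the dose is responsible, litters should move toward the vehicle value. I would then budget from the yield at the lowest dose that labels clearly.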